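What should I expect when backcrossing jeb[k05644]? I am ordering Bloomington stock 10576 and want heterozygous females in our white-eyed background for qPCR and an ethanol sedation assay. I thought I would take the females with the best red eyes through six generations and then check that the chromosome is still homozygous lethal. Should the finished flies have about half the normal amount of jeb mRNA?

**Best answer:** Not necessarily, and picking red eyes could cost you the allele. In one copy of this stock, orange eyes mark the jeb insertion, while red eyes mark a second insertion that separates during backcrossing. Both lines are homozygous lethal. Your copy may differ, so watch for two shades and test them.

Cross carrier females to white-eyed males for your six generations, comparing females of the same age and keeping each shade apart. Then run single-fly PCR with one primer in P{lacW} and one in flanking jeb sequence. Include a transposon-internal reaction and a genomic control, with the original stock and your recipient strain for comparison. Do this even if all the eyes match. If only the original gives the junction band, start again from it.

True heterozygous females can have only about a quarter less jeb mRNA. Those with the other insertion can have more than wild type, and nobody knows why, so don't use them as a neutral control.

Keep the junction-positive line even if its mRNA drop is modest, and assay it against wild-type siblings.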